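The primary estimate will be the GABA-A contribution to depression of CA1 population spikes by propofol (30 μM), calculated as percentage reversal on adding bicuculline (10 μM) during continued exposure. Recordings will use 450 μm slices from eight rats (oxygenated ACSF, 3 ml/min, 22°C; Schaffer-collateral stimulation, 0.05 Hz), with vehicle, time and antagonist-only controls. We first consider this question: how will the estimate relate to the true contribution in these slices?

Reversal will track the GABA-A contribution provided that bicuculline removes most of the receptor current. Because it is competitive and propofol increases apparent GABA affinity, some inhibition could survive and lower the estimate. However, 10 μM is roughly five to ten times the concentration needed for half-block. Synaptic GABA transients are too brief to displace much bound antagonist, and ambient GABA is too dilute to compete strongly, even with potentiation. Bicuculline also reduces direct gating by propofol. A large underestimate would require sustained high GABA or strong direct activation, and neither is likely with one stimulus every 20 seconds at this propofol concentration.

We will measure depression and reversal at their plateaus, correcting for drift with the vehicle and time controls. The antagonist-only slices will show how much spike growth comes from removing baseline inhibition, so that this is not credited to propofol.

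The corrected reversal should therefore approximate the true GABA-A contribution, with little shortfall from incomplete block. Near-complete reversal will mean that these receptors mediate most of the depression.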